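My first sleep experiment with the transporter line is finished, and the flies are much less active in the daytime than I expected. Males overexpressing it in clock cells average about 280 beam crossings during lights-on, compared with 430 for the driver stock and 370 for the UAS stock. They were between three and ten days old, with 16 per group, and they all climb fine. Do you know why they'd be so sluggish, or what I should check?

My best bet is genetic background, especially if your controls were the parental stocks themselves. They already differ by 60 crossings, and your flies are only 90 below the nearer one, which could be noise with 16 per group. Normal climbing argues against a gross motor defect.

1. To address background, cross each parent to the line your transgenes are in, such as w1118, and use Gal4/+ and UAS/+ males as controls. Ideally, backcross both for five or six generations.
2. Age and rearing could contribute, since three to ten days is a wide spread. Use males aged three to five days, raised at similar density, and mix genotypes across monitors.
3. A few dead or dying flies can drag down a mean. Plot individuals, exclude any that stop moving for good, and drop the first day.
4. They may really sleep more by day. Score sleep as at least five minutes without counts, then calculate counts per waking minute. More sleep with normal waking activity suggests a sleep phenotype, while low waking activity suggests sluggishness.

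Do the last two on your existing data, and look at the daily profile in case activity has simply shifted into the night. Then repeat twice with 32 per genotype. If they still differ from both controls, check the period in constant darkness and try adult-only expression with tub-Gal80ts. If your driver is tim-Gal4, even unrelated proteins can shift day/night activity with a normal period, which parental controls can't reveal. In that case, drive UAS-lacZ and UAS-luciferase in the same background, and credit the transporter only if it differs from those too.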